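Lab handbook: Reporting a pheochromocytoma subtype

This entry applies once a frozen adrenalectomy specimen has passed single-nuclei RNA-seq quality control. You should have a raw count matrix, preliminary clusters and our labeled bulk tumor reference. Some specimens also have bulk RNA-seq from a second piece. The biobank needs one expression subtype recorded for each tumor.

1. Select neoplastic nuclei using both markers and inferred copy number, since normal chromaffin cells share tumor markers.
2. Sum only their raw counts. Including cortical, sustentacular, stromal and immune nuclei does not dependably reproduce bulk proportions and can shift the subtype.
3. Normalize and platform-correct this profile so it is comparable with the reference, then report its neighbors' subtype.
4. Repeat with every nucleus and compare both versions with bulk from the second piece, where available. Findings elsewhere are mixed, so our default needs checking locally.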